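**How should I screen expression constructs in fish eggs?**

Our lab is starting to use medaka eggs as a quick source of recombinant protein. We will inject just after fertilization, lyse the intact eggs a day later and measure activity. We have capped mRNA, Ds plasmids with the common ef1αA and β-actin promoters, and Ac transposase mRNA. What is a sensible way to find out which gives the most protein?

**Best answer:** The usual approach is to inject everything into the cytoplasm and keep the strongest construct, but that misses the best condition. All three look about equal there. Their ranking changes in the yolk, where ef1αA alone improves substantially, reaching three to four times its cytoplasmic output and around five times what β-actin gives in yolk. Lysing intact eggs recovers that protein even if it lies outside the embryo.

Screen every construct at both sites, with ef1αA in yolk as the favorite. For plasmids, give one-cell eggs 2–4 nL containing 10 ng/µL DNA and 100 ng/µL Ac mRNA. Incubate for a day at 28°C, lyse without removing the yolk, and compare cleared lysates by activity per unit of total protein, using uninjected eggs for background.

Yolk delivery kills somewhat more eggs, which about 25% extra injections will cover. If eggs are scarce, multiply activity per positive egg by the surviving and positive fractions. This ranking has not been widely replicated, so let your own screen decide for your protein and strain.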